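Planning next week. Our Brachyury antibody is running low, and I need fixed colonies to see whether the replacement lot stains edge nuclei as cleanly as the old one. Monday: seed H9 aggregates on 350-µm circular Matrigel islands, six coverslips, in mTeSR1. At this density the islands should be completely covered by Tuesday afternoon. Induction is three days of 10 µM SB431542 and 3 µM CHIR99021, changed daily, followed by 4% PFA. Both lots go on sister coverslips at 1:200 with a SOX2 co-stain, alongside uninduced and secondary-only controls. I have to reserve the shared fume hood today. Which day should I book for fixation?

If the islands are covered on Tuesday afternoon and I start induction then, the medium changes fall on Wednesday and Thursday, and 72 hours brings me to Friday afternoon. Before I reserve that, I need to believe there will still be Brachyury-positive edge nuclei on Friday, because two blank coverslips would tell me nothing about the lots.

Could I miss the peak? Brachyury rises and falls quickly when cells pass through a streak-like state into endoderm or committed mesoderm, which would argue for Thursday. But moderate CHIR with SB431542 pushes cells towards a caudal, neuromesodermal-like state, where continued Wnt activity can sustain Brachyury alongside SOX2 for around three days. Blocking Nodal may reduce the number of positive cells, yet Brachyury is a direct Wnt target and I'm replenishing CHIR daily. I only need a readable rim, even if it is past its brightest.

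Then there is the island size. Very small colonies can behave as all edge, which would cost me the negative centre. With a radius of 175 µm, though, I have well over ten cell widths between boundary and middle, which should leave room for a SOX2-rich interior. Even if the ring comes out broad, the uninduced colonies will show whether the new lot stains nuclei it shouldn't.

Three days of growth after confluence will also thicken the colonies, and I wonder about doming or lifting. Piling up should mostly affect the centre, leaving the edge accessible to antibody, and each coverslip carries many islands, so losing a few is tolerable. Sister coverslips will share whatever shape develops, so it won't favour either lot. As for slow coverage delaying the start, I've chosen the density for Tuesday, and a few small gaps wouldn't spoil an antibody comparison.

None of this gives me a reason to shorten the induction, and I'm fairly sure the rim will be there at 72 hours. I'll book the hood for Friday afternoon.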